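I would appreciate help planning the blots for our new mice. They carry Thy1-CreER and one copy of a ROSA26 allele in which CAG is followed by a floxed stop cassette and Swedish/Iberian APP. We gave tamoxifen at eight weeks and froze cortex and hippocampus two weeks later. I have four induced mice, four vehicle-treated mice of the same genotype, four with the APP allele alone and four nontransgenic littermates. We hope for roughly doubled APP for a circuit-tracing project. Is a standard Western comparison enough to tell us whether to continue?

Transgene output depends on every step between the driver and the protein, so begin by listing those steps. When CreER activates a tTA converter that must then activate tetO-APP, the choice of converter can decide whether anything is expressed. The ztTA line can give nothing in that arrangement despite its CAG promoter, which makes ROSA-LNL-tTA the default there.

Your allele also uses CAG, but APP sits immediately after the stop cassette. Excision turns it on directly, and there is no converter to choose or troubleshoot. Go ahead with your standard comparison.

1. Homogenize cortex and hippocampus separately, measure protein concentration, and load equal amounts. Put members of all four groups on each gel.
2. Probe with 6E10 to confirm human APP, including a known positive lysate.
3. Probe a parallel blot with Y188 for total APP and with an antibody to GAPDH. Include standards spanning 0.5 to 4 times endogenous APP, and use exposures in the linear range.
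4. Divide APP by GAPDH in each lane. Divide that ratio by the nontransgenic mean for the same brain region. A result of 1 means that nothing was added, and 2 means that APP doubled.
5. Compare vehicle-treated mice with those carrying only the APP allele to assess CreER leak. Compare the latter with nontransgenic littermates to assess expression without Cre.
6. Plot each mouse as one observation, and report group means with confidence intervals.

Expect around twofold from one copy of this kind of allele. If you see that with little leak, continue to the tracing work. Should you later want plaques, consider homozygotes, which reach roughly three- to fourfold, and allow about nine months after induction.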